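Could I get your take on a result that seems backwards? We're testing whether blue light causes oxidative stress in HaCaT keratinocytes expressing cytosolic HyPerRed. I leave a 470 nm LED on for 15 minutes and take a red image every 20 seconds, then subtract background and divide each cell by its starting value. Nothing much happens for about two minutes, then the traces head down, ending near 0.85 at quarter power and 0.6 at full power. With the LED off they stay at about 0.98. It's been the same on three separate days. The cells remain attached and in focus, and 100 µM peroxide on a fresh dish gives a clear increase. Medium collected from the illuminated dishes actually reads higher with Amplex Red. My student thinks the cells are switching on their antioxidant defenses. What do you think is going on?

Most likely the blue LED is bleaching HyPerRed, and peroxide may well be rising underneath. Oxidation can only brighten the sensor so far, while bleaching keeps accumulating, so stronger light can give a lower trace despite making more peroxide. The flat start may be the two briefly canceling. Your LED-off control only clears the red imaging light.

Antioxidant induction is unlikely: making new enzymes takes hours, and the resting sensor is mostly reduced, leaving little room for a 40% fall.

To recover the signal:

1. Run the sensor and peroxide-insensitive HyPerRed-C199S side by side at each power, with identical settings and timing, in riboflavin-free, buffered saline with glucose. Don't substitute a bleaching curve fitted to the active sensor, which would absorb real signal.
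2. Normalize each cell to its baseline, then divide each sensor cell by the C199S average at the same time and power. This assumes both probes bleach alike.
3. Plot that ratio beside both uncorrected traces. If light raises peroxide, the sensor should fade less than the control, giving a ratio above 1 that is probably higher at full power.

Acidification also dims both probes and could contribute. For a quick check, add 20 mM ammonium chloride at the end of an exposure to raise cytosolic pH, and compare with an unilluminated dish. If the gap largely closes, confirm by illuminating cells clamped at pH 7.2 to 7.4 in high-potassium buffer with 10 µM nigericin, which should remove a pH-driven fall. If the fall persists, recovery in the dark suggests photoswitching, while permanent loss suggests bleaching. On another illuminated dish, add 100 µM peroxide, since your fresh-dish test doesn't show that the sensor still works after the LED.

The Amplex Red result is compatible with all this. Riboflavin in medium produces peroxide under blue light even without cells, so illuminate a cell-free dish and check that catalase removes the signal.

If too little signal survives to correct, lower the light dose or use a nonreducing peroxiredoxin dimer blot, blocking thiols with NEM before lysis. For now, these traces don't show that peroxide falls.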